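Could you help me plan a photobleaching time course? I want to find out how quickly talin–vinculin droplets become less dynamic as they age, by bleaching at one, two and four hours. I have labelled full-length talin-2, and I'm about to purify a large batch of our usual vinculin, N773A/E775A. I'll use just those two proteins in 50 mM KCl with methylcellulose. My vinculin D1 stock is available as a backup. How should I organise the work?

Change the construct before purifying, or you will probably have nothing to bleach. Your usual mutant loosens only one of vinculin's two head–tail contacts, and condensing autoinhibited talin-2 under your conditions requires releasing both. D1 makes no droplets either, so it is no backup.

First, add K944Q, R945Q and K1061Q to your full-length N773A/E775A plasmid. Next, titrate the purified protein with talin-2 and confirm round, fusing droplets at one hour. Then run your time course, timing from dilution and bleaching fresh droplets of similar size at each age. Expect recovery to slow.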